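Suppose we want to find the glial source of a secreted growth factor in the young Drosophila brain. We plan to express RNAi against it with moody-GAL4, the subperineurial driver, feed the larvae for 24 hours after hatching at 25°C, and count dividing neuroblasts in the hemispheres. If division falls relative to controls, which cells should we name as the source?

Data like these arise when GAL4 turns on a hairpin wherever the driver is active, and the neuroblasts respond to the combined loss. The division count carries no record of which glia lost the factor.

Now, in these hemispheres, moody-GAL4 labels most subperineurial glia and almost half of neuropil glia. Your hairpin probably reaches both. Read the source off the driver's name, and you have dropped a candidate without testing it.

So cross your stock to UAS-histone-RFP, rear the offspring exactly as for the RNAi, and stain for Repo. In about ten hemispheres, assign every glial nucleus a subtype without looking at RFP. Subperineurial glia sit at the surface, cortex glia among the cell bodies, and neuropil glia along the neuropil's edge. Then ask what fraction of each subtype is red, and what fraction of red cells is subperineurial.

Put every substantially labeled population in your answer. With the usual pattern, you would write that the factor is needed in moody-GAL4-expressing cells, including subperineurial and some neuropil glia.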